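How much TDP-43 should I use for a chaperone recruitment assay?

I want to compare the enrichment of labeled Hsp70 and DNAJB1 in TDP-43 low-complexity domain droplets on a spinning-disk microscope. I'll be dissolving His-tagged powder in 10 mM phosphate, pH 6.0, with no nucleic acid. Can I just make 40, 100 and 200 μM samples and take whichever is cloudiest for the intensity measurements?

Picking the cloudiest tube is common practice, but turbidity doesn't tell you whether droplets are liquid or large enough to measure. With your construct and buffer, 100 μM gives droplets below a micrometer that fail to merge. Their fluorescence blurs into the background, which can hide a real difference between chaperones. At 200 μM the tube gets clearer, tempting you to add still more protein. It is 40 μM that yields fusing droplets a few microns across.

Make that sample, give it 5 min at 25 °C, and watch for fusion. Then check again with each chaperone present, as either could change the droplets. Whenever you get a clear sample or mere dots, put a more dilute one on the scope before adding protein.

For enrichment, divide the background-corrected intensity at the droplet center by that of the surrounding solution. Compare droplets of similar size and age, and leave out any without a resolved interior.

Use 40 μM for both chaperones and save the remaining powder for replicates.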